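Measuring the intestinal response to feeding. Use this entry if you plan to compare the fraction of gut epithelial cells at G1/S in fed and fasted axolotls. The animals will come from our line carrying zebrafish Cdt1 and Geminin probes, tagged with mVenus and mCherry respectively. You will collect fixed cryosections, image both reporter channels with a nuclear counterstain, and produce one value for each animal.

1. Check the reporter before assigning phases. The axolotl-derived probes are double-positive in cultured axolotl cells both at G1/S and from G2/M through mitosis, which makes color alone ambiguous. This is unconfirmed for our line and tissue, and results vary among labs. In DAPI-stained pilot sections, record the colors of early mitoses and compare DNA in intact double-positive and mVenus-only nuclei.
2. Let that check decide the scoring. With mCherry-only early mitoses and near-G1 DNA in double-positives, score double-positives as G1/S and stop here. With an unclear result, write "G1/S or G2/M." With double-positive early mitoses, or doubled DNA in some double-positives, try the following split first.
3. Inject 400 μM EdU in PBS intraperitoneally at 20 μl/g, and keep the animal out of water under benzocaine-soaked towels for 20 minutes. The label is meant to distinguish cells that have recently replicated DNA from those that have not detectably started.
4. Harvest at 24 hours. The pulse must span G2 plus M, or cells near division will be unlabeled and pass for G1/S.
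5. Fix overnight in 4% paraformaldehyde at 4°C, leave overnight in 30% sucrose, and cut 10 μm cryosections. Stain with Click-iT 647 and 10 μg/ml DAPI, so that EdU and chromatin can be read beside both probes.
6. Test the timing in fed and fasted animals. Mitoses and most mCherry-only nuclei should carry EdU. Unlabeled mitoses call for trying a longer pulse. Many labeled mVenus-only nuclei indicate division during the pulse, so try a shorter one that still spans G2 plus M.
7. Tally mitoses separately by condensed chromatin. Score mVenus-only nuclei as G0/G1, mCherry-only nuclei as S/G2 and unlabeled double-positives as G1/S. Keep labeled double-positives as probable G2/M until doubled DNA or condensing chromatin confirms them, since they could include early S cells or labeled daughters.
8. Multiply each animal's double-positive fraction by the unlabeled share of that class, and compare this G1/S value between feeding groups.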